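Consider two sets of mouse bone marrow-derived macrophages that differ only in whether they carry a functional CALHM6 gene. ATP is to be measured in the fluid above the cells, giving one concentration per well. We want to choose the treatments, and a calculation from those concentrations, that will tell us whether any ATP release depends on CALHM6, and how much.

Collect ATP over three hours of poly(I:C) and LPS stimulation, and compare the rise between genotypes. The design follows from what puts ATP in a well:

Measured ATP = background + CALHM6-independent evoked release + CALHM6-dependent evoked release + lysis − breakdown.

First, and above all, the treatment must make the CALHM6-dependent term detectable. Brief calcium removal, the usual trigger for CALHM1, does not, even in cells primed with interferon-gamma. The cause is unresolved. No arithmetic can recover a term that the treatment fails to produce, so a negative chelation result cannot exclude a role. Instead, seed resting cells at 150,000 per well in 48-well plates, in calcium-containing culture medium, and give 50 µg/ml poly(I:C) with 100 ng/ml LPS.

Second, released ATP must survive until sampling. Add 1 mM ARL 67156 with the stimuli to reduce breakdown, and leave the medium unchanged for all three hours. Convert luciferase readings to concentrations with nanomolar standards in matching medium.

Third, background must be removed. Give parallel wells of each genotype the inhibitor alone. If S is the stimulated concentration and C is this control, S − C is the evoked rise.

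Fourth, the knockout's rise estimates the independent term, which leaves:

D = (S − C) in wild type − (S − C) in knockout.

Expect C to be near 10 nM in both. Wild-type S should be a little over twice that, and D about three quarters of the wild-type rise.

Finally, lysis cancels only if it is equal, so compare LDH release. Matching values exclude only gross differences, since very little lysis supplies nanomolar ATP.

These conditions work in combination, though they are not known optima. Nothing in the derivation identifies the route ATP takes, so report D as CALHM6-dependent release without claiming passage through the pore.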